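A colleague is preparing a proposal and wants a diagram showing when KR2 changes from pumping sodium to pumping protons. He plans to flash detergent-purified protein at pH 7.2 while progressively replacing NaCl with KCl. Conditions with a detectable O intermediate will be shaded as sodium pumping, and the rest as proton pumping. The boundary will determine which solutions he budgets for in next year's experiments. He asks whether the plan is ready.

The customary swap treats KCl as a blank and O as a report of sodium transport, and neither assumption is safe. For KR2 in detergent at pH 7.2, 110 mM KCl brings out a small O signal at 1 mM sodium, where it is otherwise barely detectable. His boundary could thus depend on his choice of replacement salt.

The larger problem is the shading. O amplitude does not measure transport. At 1 mM sodium, going from pH 7.2 to 9.0 partly restores O in purified protein, while flash-induced currents in cells keep much the same shape. Losing the signal does not demonstrate proton pumping. I would revise the plan in four steps.

First, he should obtain the ion assignments by whole-cell voltage clamp. This requires a membrane-targeted construct such as eKR2, as ordinary KR2 yields negligible current in mammalian cells. He should vary the intracellular solution, which feeds this outward pump, and replace sodium with the bulky, non-transported cation N-methyl-D-glucamine (NMG).

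Second, wherever he interprets a faint O signal, he should include a potassium-free sample with the same sodium and pH. A working pair is 50 mM Tris-HCl at pH 7.2 with 1 mM NaCl, plus or minus 110 mM KCl. The difference tells him how much signal comes with adding KCl, although it leaves the cause open.

Third, since laboratories do not all obtain the same result, he should check his preparation in KCl against equally concentrated NMG chloride. Sodium, pH, protein concentration and flash energy must match. Consistently more O in KCl would point toward an effect specific to the cation.

Fourth, he should plot the optical data simply as O amplitude, with every salt stated.

My recommendation is to drop the shading based on O and choose next year's solutions from the transport recordings.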